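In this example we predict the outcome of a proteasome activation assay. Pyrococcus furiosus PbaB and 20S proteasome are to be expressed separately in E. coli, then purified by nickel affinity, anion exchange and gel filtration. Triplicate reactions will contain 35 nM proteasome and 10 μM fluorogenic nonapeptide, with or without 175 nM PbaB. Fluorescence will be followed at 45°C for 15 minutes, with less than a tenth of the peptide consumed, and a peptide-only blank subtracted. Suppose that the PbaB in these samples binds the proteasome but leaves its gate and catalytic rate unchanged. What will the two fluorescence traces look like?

Fluorescence reports cumulative peptide cleavage, so the slope of each trace measures the reaction rate. An archaeal 20S proteasome admits a nonapeptide slowly even without an activator, because its gate opens transiently. At 45°C the Pyrococcus enzyme is well below its optimum but stable, and with less than a tenth of the substrate consumed its rate should be nearly constant. Binding that changes neither gating nor catalysis leaves that rate unaltered.

One possible complication is an E. coli peptidase carried in with PbaB. It could remain active at 45°C, would escape the peptide-only blank, and would mimic activation. Because basal proteasome activity is low, even a trace of an efficient enzyme could matter. However, it would have to follow PbaB through three different separations and cleave this peptide, so appreciable interference is not the likeliest outcome. A reaction containing only PbaB and peptide would identify it if the slopes differed. Sequestration of substrate by PbaB is a smaller concern, since 175 nM protein, even counted as tetramers with four sites each, could bind at most 7% of the 10 μM peptide.

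The two blank-subtracted traces should therefore rise gently and approximately linearly over the 15 minutes, with the same slope, overlapping within replicate scatter. Both will show basal proteasome activity, and the ratio of rates with and without PbaB will be close to one. The binding itself will be invisible in this assay.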